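More sulfur on a chitosan-coated gold surface looks like more thiol grafted to the coating. At high reagent concentrations, however, much of it is bound to the gold, probably because the thiol displaces the film. Choosing the highest total selects a damaged coating.

A heavy calcium precipitate from a mild seaweed extract misleads in a similar way. It gets recorded as alginate, although it includes other polysaccharides, and only analysis of its composition reveals the share. In each case, a quantity with several sources has been given the name of one.

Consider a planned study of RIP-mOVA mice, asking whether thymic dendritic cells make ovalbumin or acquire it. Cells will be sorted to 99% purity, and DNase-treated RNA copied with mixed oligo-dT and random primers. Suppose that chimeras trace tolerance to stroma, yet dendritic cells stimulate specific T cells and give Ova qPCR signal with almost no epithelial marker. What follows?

The scarce marker argues against epithelial carryover. But the qPCR value, like the sulfur or the pellet weight, is inclusive: these primers copy antisense as well as sense RNA, and only sense encodes protein. Cells that merely acquire antigen could be declared its makers.

Expect ordinary qPCR to detect Ova in multiple RIP-mOVA subsets, although it detects it only in mature medullary epithelium in RIP-OVAhi. Neither the promoter nor the chimeras predict this. Antisense is a possible cause, but true dendritic cell expression is not excluded, so the antigen's origin would remain open.

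To resolve it, prime separate reverse transcriptions with the reverse primer for sense and the forward primer for antisense, subtracting a no-primer background. Quantify both against standards, and check by sense-specific in situ hybridization with cell markers. Claim transfer only if dendritic cells lacking sense transcript still stimulate T cells without added peptide.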